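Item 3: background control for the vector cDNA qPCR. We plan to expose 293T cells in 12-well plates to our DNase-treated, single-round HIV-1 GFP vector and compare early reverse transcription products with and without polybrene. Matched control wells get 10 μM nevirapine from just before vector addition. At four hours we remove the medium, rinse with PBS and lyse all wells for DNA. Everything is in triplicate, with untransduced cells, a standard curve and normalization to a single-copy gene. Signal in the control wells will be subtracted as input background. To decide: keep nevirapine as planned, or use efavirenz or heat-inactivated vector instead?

Subtracting the control wells assumes that they contain input DNA and essentially no newly made product. Early reverse transcription primers usually detect minus-strand strong-stop DNA, which is only about 180 nucleotides long. Nevirapine is a reversible allosteric inhibitor that slows polymerization. A concentration that prevents completion of a genome thousands of nucleotides long, and so abolishes GFP expression, can still allow substantial synthesis of such a short product.

Should polybrene raise the signal as expected, the increase could also come from more residual plasmid or more virions with preformed cDNA sticking to the cells. DNase reduces accessible plasmid but cannot reach DNA inside particles, and a PBS rinse leaves bound particles behind. Matched drug controls with and without polybrene account for both. Differences in cell recovery are handled by the single-copy gene, and reagent contamination would show in the untransduced wells.

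Should the corrected signal be small, or the polybrene difference disappear, the natural reading would be dirty vector or little enhancement. Incomplete inhibition would produce the same result. Real cDNA made in the nevirapine wells would rise with vector entry and then be subtracted as background, shrinking the difference and leaving a noisier remainder. A constant fractional leak might preserve the fold change, but copy numbers would still be understated. Neither triplicates nor the standard curve would reveal the cause.

Heat inactivation prevents synthesis, but it also damages the envelope and particle, potentially changing how much input attaches to the cells. That is a poor match when the variable under study acts on attachment. Efavirenz leaves binding and entry intact and inhibits the enzyme much more potently than nevirapine, so it should suppress short products considerably better, although some residual synthesis remains possible. The substitution adds no wells.

Replace nevirapine with efavirenz at a few micromolar in the matched controls for both polybrene conditions. Add it about an hour before the vector and keep it present until lysis, so that inhibition is established when the first particles enter.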